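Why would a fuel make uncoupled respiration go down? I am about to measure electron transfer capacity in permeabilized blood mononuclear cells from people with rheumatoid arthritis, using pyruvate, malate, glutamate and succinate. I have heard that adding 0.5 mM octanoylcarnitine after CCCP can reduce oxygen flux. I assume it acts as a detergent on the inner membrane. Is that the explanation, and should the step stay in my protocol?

Flux can indeed decline under those conditions, which would make your final rate an underestimate. The cause has not been established, though, so membrane damage is only a guess. Uncoupled respiration can also drift, and that might account for some of the decline. Even its typical size and frequency remain unclear.

You can act without knowing the mechanism. By default, omit the step and report capacity on your four substrates. Get fatty acid oxidation from a coupled chamber run alongside, with 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c added in that order. Take the final flux minus the flux on low malate.

If you are obliged to retain the late injection, divide one sample between two chambers and let both settle after uncoupling. Give one octanoylcarnitine and the other vehicle, preferably repeating with several donors. A larger fall with octanoylcarnitine means you should use the rate before the injection. Equal falls mean you should examine the CCCP dose, the vehicle and drift. If both traces hold steady, carry on with your existing order.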